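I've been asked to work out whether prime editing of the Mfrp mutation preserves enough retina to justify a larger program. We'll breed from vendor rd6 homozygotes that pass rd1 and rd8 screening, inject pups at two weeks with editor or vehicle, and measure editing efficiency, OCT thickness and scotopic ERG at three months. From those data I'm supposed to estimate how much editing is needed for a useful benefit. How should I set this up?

Most people would randomize the pups and plot retinal preservation against percent editing. That assumes Mfrp is the only thing damaging these retinas. An rd6 colony from a vendor can also contain Pde6b rd10, an exon 13 mutation that passes unnoticed through an exon 7 rd1 screen.

An rd10 homozygote has lost its outer nuclear layer by six weeks and its scotopic response by ten. Correcting Mfrp leaves that mutation untouched, so a well-edited eye could look like a treatment failure. In the vehicle group, the same genotype could inflate the apparent benefit. With about a quarter of pups affected from two carrier parents, my editing threshold could be badly wrong.

Imaging at four and six weeks would find homozygotes, but only after injection, and it wouldn't identify carriers. The sorting belongs before mating. I'll Sanger sequence Pde6b exon 13 in each prospective parent and read c.1678C>T on the coding strand. If any are C/T or T/T, I'll first try replacing them with tested mice. Only litters from two C/C parents will enter the editing study.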